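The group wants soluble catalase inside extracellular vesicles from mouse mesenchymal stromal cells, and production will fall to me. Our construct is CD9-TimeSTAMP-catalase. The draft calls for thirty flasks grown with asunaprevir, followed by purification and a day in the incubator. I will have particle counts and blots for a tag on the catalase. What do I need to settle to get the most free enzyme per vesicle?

The biggest question is whether the drug belongs there at all. In Expi293F vesicles carrying CD63-TimeSTAMP-Cre, it leaves the cargo attached even after washing and several warm days, while drug-free production gives free Cre. My anchor, cargo and cells all differ, so a pilot should decide before I commit thirty flasks.

I will make one small batch with no asunaprevir and one with 3 µM. From each, I will blot the same number of particles immediately after purification and after 24 hours at 37 °C. I must rank them by free catalase per particle, since a heavy fusion band could make a useless batch look well loaded.

Cells expressing unanchored tagged catalase will show how much gets in without CD9. I will also treat vesicles with protease, with and without detergent, because enclosed enzyme should be digested only when the membrane is opened.

If the treated batch has more protected free catalase, the drug stays, and otherwise all thirty flasks go without it. If warming increases the free band, I will keep the incubator day, and otherwise I will delete it.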